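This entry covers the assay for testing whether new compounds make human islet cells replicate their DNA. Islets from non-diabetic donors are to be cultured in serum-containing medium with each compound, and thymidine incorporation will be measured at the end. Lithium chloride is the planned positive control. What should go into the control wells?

Use lithium alone, as planned.

1. Run lithium beside vehicle for every donor, because it raises DNA synthesis unaided.
2. Check the readout before adding a sensitizer. For phospho-Akt in serum-cultured human islets, IGF-1 can fail alone yet work with MSDC-0160, although labs differ and anyone doing that assay should check it. This assay measures DNA synthesis.
3. Leave MSDC-0160 out, because it blocks lithium's effect on DNA synthesis. Pairing it with IGF-1 gives no growth control either.
4. Confirm that lithium exceeds that donor's vehicle, then score the compounds as usual.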